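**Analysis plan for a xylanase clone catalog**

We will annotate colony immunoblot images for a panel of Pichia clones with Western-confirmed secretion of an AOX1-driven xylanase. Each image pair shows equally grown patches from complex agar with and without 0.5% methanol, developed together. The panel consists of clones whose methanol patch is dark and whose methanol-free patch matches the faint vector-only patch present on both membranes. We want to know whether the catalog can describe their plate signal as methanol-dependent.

These images arise when secreted protein binds the membrane beneath a patch and an antibody stain reveals it after the cells are washed away. Comparing plates can mislead when a strong secretor stains fully without added methanol, as an albumin-secreting MutS strain does on buffered complex agar. Real product may then be mistaken for background.

Every clone in this panel is already at vector-only background without methanol. Neither promoter derepression nor stray vapor is producing a visible signal on those plates, so the ordinary comparison of induced and uninduced patches applies.

We will match each pair by clone identifier, read both images at the same development time, and record the induced intensity against the methanol-free baseline. Pale uninduced patches will be accepted as valid negatives and will not trigger repeat assays or additional plates. Each entry will state the medium and methanol concentration, so that users know the conditions it describes. We will list these clones as showing methanol-dependent staining.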